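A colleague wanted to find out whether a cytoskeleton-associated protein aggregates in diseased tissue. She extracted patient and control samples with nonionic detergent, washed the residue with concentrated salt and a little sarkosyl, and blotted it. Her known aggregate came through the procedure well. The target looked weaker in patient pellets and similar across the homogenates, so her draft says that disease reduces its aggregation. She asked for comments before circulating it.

A mildly washed pellet contains the cytoskeleton as well as aggregates, and for a protein that binds filaments, the functional pool may supply most of the band. That band can fall by something like half even where aggregates are more common. Her positive control shows that aggregates survive, but says nothing about what survives with them.

For now, the draft should report a possible loss of cytoskeleton-bound protein and state that aggregation is unresolved and might be higher.

To resolve it, she should take new aliquots through cold Triton, dense sucrose, overnight salt with DNase, and repeated 0.5% sarkosyl washes. The essential step is to demonstrate on pilot tissue that the binding partner disappears while her known aggregate remains. Residual partner calls for stronger washes, and a vanished aggregate calls for weaker ones.

She can then compare groups using that pellet, with blind yes-or-no scoring if the bands are faint. If positive samples also have weaker mild pellets and unchanged totals, a shift into aggregates is plausible, though unproven. Such reversals are thinly documented, so she should not assume one.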